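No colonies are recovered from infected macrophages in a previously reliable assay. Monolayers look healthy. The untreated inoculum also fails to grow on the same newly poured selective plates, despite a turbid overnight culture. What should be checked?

Check the new plates first. The inoculum failed without ever meeting a macrophage, so the likeliest fault is the wrong antibiotic or too much of it. Compare the pouring record with the strain's resistance marker, including the stock concentration and dilution arithmetic. Also confirm that the correct agar base and any required supplements were used.

The quickest test is to streak the same culture onto the new plates, nonselective agar and, if available, an older or borrowed batch of selective plates. Include a known resistant strain on each.

If both strains fail only on the new batch, discard it and repour with fresh antibiotic stock, added once the agar has cooled to about 50 °C. If the control grows on the new plates but the assay culture grows only without selection, suspect a lost plasmid, the wrong strain or a contaminant, and restart from frozen stock under selection. If the culture grows nowhere, check the incubation conditions and start a fresh one, since turbidity does not prove viability. If direct streaks grow everywhere, check the dilution series and replace the diluent.

Any refrigerated lysates can be replated on good agar, although delayed counts are only a rough guide. Before the next infection, test the replacement batch with a resistant and a sensitive strain.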